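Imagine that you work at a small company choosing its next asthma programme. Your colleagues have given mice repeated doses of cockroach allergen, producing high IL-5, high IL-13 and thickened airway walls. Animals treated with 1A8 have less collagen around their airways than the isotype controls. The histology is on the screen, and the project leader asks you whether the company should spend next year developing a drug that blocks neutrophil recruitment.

That whole year depends on which cells the antibody took away. You learned Ly6G as a neutrophil marker, but in lungs like these, plenty of eosinophils may wear it too, and they can go down with the neutrophils. If they were driving the collagen, your drug could be aimed at the wrong cell.

So what do you ask for? First, get allergen-challenged mice that never saw 1A8 and look for Ly6G on their eosinophils. Include a fluorescence-minus-one tube, because the signal may be faint. Nobody can give you a dependable percentage from another model.

Second, take Ly6G out of the gating for both cell types. Your treatment is sitting on the epitope. And if you define eosinophils as Ly6G-negative, you've thrown out the potential casualties before counting them! Use high side scatter, positive CD11b and Siglec-F, and low CD11c, then check your populations on cytospins.

Third, and this matters most, count cells per lung: neutrophils, eosinophils and CD4 T cells. Divide each treated count by its isotype count, subtract that from one, and multiply by a hundred. That's your percent loss.

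Suppose eosinophils dropped. Perhaps the antibody hit them, or perhaps neutrophils were calling them in. Counts won't tell you which. Either way, your fourth step is anti-CCR3, with its own isotype group. Make sure it leaves neutrophils alone and clears eosinophils at least as well as 1A8 did.

Now you can advise. If eosinophils never dropped, or removing them leaves collagen untouched, the neutrophil programme has support. If both antibodies lower collagen, ask whether 1A8 still works in mice with no eosinophils. If neither works on the repeat, neither cell seems required at that depletion, so turn to CD4 T cells and IL-13. Until then, tell your project leader that anti-Ly6G reduced collagen and that the responsible cell is still unknown.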